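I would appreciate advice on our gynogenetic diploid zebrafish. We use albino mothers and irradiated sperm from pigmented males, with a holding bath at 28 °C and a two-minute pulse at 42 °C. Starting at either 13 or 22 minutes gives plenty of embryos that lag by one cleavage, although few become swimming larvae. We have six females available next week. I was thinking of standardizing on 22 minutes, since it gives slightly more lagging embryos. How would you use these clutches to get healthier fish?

Your most promising start time, about 18 minutes, lies between the two you have tried. At 13 minutes the pronuclei are still approaching each other, and by 22 mitosis is under way. Heat doubles the genome at either stage but is poorly tolerated, so extra lagging embryos do not imply healthier fish. For reasons still unknown, tolerance is highest in a pause of about two minutes between pronuclear fusion and first prophase.

Use one clutch for staging. Fertilize it in vitro, leave it at 28 °C, and fix a sample every second minute from 10 through 30. Stain for DNA, α-tubulin and γ-tubulin, and note when fusion is finishing but mitosis has not started. Your fish may run slightly early or late.

Split each remaining synchronized clutch among starts at 13, 16, 18, 20, 22 and 24 minutes, plus unheated controls, adjusting to your staging. Keep the close spacing, because the peak is easily missed. You may see a lesser recovery near 24 minutes as metaphase approaches. Deliver your usual pulse using a tube with a mesh floor so that the temperature changes promptly.

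Inspect the dishes at 35–45 minutes and again at 50–60. Save everything exactly one division behind, since one-cell and two-cell stalls can both develop well. Throw out embryos that cleave irregularly or have cell-free patches.

Assess morphology the next day and swim bladders on days five to seven. Larvae should be albino, showing that the paternal marker is absent, and spreads should show 50 chromosomes rather than 25 or 100.

For each time, record the share stalling cleanly, the share of those looking normal, and the share of those inflating bladders. Their product is your yield per treated embryo. Expect a moderate health gain among selected embryos, but the evidence is thin and does not establish better yield or adult survival, so check that it holds across your clutches.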